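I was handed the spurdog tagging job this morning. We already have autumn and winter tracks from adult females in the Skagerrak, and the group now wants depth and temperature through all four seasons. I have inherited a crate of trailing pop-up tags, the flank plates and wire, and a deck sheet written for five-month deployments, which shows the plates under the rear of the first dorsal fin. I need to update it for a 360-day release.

I must move the plates forward so that the front wire crosses the cartilage where the first dorsal spine starts. The rear wire can stay in muscle. Merely resetting the timer would leave both in thin flesh, which they can cut through in six or seven months, longer than our old deployments ever ran.

I'll dissect a matching carcass to find the depth, avoiding the hard spine and the backbone, and learn the cartilage's firmer feel. The evidence is slim, so I'll also check recaptured females for wires that have moved.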